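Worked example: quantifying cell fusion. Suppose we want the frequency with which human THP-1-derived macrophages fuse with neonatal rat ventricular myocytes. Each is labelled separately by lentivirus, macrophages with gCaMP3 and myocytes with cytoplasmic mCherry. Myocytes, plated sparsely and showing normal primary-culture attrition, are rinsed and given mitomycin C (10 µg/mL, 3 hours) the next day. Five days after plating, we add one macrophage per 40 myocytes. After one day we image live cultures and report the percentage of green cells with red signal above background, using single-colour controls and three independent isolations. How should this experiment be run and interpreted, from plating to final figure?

Let's start with what the microscope detects: red fluorescence inside a green outline. Fusion produces that, but so does a macrophage eating a red myocyte or its fragments. We have five days of primary-culture attrition, mitomycin damage that can continue after the early rinse, and forty myocytes per macrophage. Even a few percent dying would leave roughly a corpse for each one. Because mCherry tolerates acid and resists lysosomal digestion, those meals stay red.

So what would we see with no fusion at all? We would still see plenty of double-positive cells, reproducibly across all three isolations. Single-colour controls cannot reveal this, since the red really is mCherry. Fusion is probably rare, so engulfment could easily supply most of our count.

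The green channel also deserves thought. gCaMP3 is dim at resting calcium, so we could miss quiet macrophages and inflate the percentage. But its calcium sensitivity helps us too, because a macrophage fused to an excitable myocyte should share its calcium transients.

As planned, then, we would measure mostly uptake of myocyte material, and should not call it fusion frequency. We can keep the labelling, plating and mitomycin schedule, but should wash off debris before adding macrophages carrying a far-red tracer for counting. Alongside, we give macrophages killed mCherry myocytes to show what engulfment alone looks like. After one day, we take confocal stacks and time-lapse recordings with pacing. A fusion candidate must have diffuse red and green filling one continuous cytoplasm, whereas red puncta count as engulfment and stacked cells as overlap. Paced green flashes support fusion, although gap junctions can also transmit activity, so we confirm human and rat nuclei within one cell using species-specific staining. The final figure shows engulfment and confirmed fusion separately, as percentages of all macrophages for each isolation, with an upper bound if we find no hybrids.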